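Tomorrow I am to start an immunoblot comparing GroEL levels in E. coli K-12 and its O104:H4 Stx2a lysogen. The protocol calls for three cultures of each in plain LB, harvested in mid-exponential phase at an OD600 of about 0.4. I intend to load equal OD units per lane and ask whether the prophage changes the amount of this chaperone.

Loading by OD assumes that a unit of turbidity represents comparable cell material in both strains. When would I doubt that? Some K-12 lysogens with this phage undergo a steep OD decline in LB once they enter stationary phase, likely from phage-driven lysis. With overnight samples I might be comparing intact parent cells against survivors and debris, and I would need to see the growth curves before choosing a harvest time.

My harvest is at 0.4, however. At that stage the two strains are still doubling equally fast and the decline has not begun, so the ordinary normalization is appropriate.

For one OD unit, the volume to collect in milliliters is 1 divided by the measured OD, which comes to 2.5 mL at the target density. Working under the strain's containment rules, I will pellet that promptly, resuspend it in 100 μL of sample buffer, and heat it. A total-protein stain will check loading and transfer as usual. I will keep the protocol as written and load 10 μL per lane.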